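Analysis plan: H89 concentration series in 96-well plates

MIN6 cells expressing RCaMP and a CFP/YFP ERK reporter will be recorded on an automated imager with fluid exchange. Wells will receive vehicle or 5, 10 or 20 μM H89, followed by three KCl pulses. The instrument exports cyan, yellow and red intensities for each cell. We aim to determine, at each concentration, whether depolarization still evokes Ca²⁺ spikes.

The red intensities arise from Ca²⁺ binding, with occupancy of roughly Cⁿ/(Kdⁿ + Cⁿ) for concentration C and Hill coefficient n. Early RCaMPs have a Kd near 1 μM, so a dose that merely shrinks spikes could appear to abolish them. Spike calls will therefore come from YC-Nano50, whose Kd is about 50 nM.

Every condition, including vehicle, will have matched wells co-expressing YC-Nano50 and RCaMP. These wells will lack the ERK reporter, which occupies the same channels as YC-Nano50. Pulses will be identical, with H89 added beforehand and replenished at every exchange.

We will normalize the background-subtracted yellow/cyan ratio and red intensity to baseline. Both must track every vehicle pulse. A spike is defined as a reversible, pulse-locked ratio increase exceeding the response to buffer alone.

Responses confined to YC-Nano50 will be reported as persisting spikes, measured in parallel wells. We will report no detectable spikes only if both indicators are silent and YC-Nano50 is unsaturated at rest. These uncalibrated signals will not establish how much spikes shrink or whether PKA inhibition is responsible.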